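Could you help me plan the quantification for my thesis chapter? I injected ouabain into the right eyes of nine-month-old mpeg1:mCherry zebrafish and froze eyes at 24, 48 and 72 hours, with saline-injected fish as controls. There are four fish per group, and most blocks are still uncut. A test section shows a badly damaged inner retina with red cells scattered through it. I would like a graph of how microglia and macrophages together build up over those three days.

Base your graph on L-plastin staining. The reporter labels essentially every leukocyte in control retina, but at your time points many cells that look like macrophages lack it. Counting red cells, or only double-positive cells, would selectively lower the injured values.

1. Cut 5 µm cryosections and save neighbouring sections for identity checks.
2. Block for 30 minutes in 20% goat serum. Incubate overnight with titrated rabbit anti-zebrafish L-plastin, apply a far-red secondary for one hour, and add DAPI. Watch for photoreceptor autofluorescence in the red channel.
3. Choose three or four non-adjacent sections per fish. Outline the region from the base of the outer nuclear layer to the base of the ganglion cell layer, following the edge of dense DAPI staining where that layer is gone.
4. Count each intact nucleus surrounded by L-plastin-positive cytoplasm, whether or not the cell is red. Skip engulfed pyknotic nuclei.
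5. Plot cells per 100 µm, calculated as 100 × count / length in µm along the outer nuclear layer's base. Densities per area are distorted by swelling and thinning.
6. At each time, calculate the reporter-negative fraction as 1 − (double-positive cells / L-plastin-positive cells). Its size is not established, and it does not tell you which cells were recruited.
7. Stain saved sections from every time point for Mpx, since L-plastin also labels neutrophils. Expect very few.
8. Examine H&E sections from each time too. Macrophages have irregular outlines, vacuoles and ingested debris, while neutrophils have banded or segmented nuclei. Ramified microglia will be hard to see.

If macrophage morphology dominates and neutrophils are scarce, your counts approximate microglia plus macrophages. If not, subtract the neutrophil density or label the graph as total leukocytes. The supporting evidence is limited to one lesion model, and these checks do not prove lineage or exclude lymphocytes.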